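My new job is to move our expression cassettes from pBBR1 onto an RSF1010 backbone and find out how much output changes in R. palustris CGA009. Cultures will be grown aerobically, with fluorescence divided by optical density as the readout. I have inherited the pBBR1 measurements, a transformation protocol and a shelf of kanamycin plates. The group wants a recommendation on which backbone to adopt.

This comparison only means something if the cells keep both plasmids. In this strain, kanamycin maintains pBBR1-mRFP about as well as gentamicin does, yet it can leave RSF1010 below one copy per chromosome. I could reject a good origin because of its marker, and the cultures would grow regardless.

So both backbones get gentamicin resistance, with selection at 300 µg/mL. Each needs its own copy number, measured with the final cargo, since even pBBR1 can fail under kanamycin when it carries lacZ. I'll harvest at mid-exponential phase, extract total DNA and calculate marker copies over copies of the single-copy gene dxs by qPCR. Standard curves must show 90–110% efficiency, and a ratio under one means poor maintenance.

Alongside that, I'll see how soon each antibiotic halts untransformed cells in our medium and whether survivors emerge within ten days on drug-free plates. Fast arrest without recovery is the goal.

Finally, I'll count dark cells in independent transformants by flow cytometry. The evidence favoring gentamicin rests on few replicates, so these checks come before my recommendation.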